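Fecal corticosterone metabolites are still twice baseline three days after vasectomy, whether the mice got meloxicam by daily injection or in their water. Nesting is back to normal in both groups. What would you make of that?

My best bet is a lingering stress response to surgery in mice that are otherwise recovering well. Fecal metabolites lag blood corticosterone by roughly 8 to 12 hours and aren't specific to pain. The matching groups argue against injection stress, but two other explanations deserve a check.

- Both regimens may leave mild pain that nesting misses. Meloxicam's half-life in mice is only about two hours and they drink mainly at night, so either route can leave gaps, though relief may outlast blood levels. Check weights, wounds and grimace scores before the next injection and late in the light phase. If they're off, discuss alternatives such as carprofen with your vet, since several days of high-dose meloxicam can injure the gut.
- Sampling conditions may have changed. Collection time, new single housing or reduced fecal output can shift concentrations, so compare these with baseline.

If the mice look well, resample on days 5 and 7 at the baseline clock time, expecting a decline. Should levels stay high, include anesthesia-plus-meloxicam controls next time to separate surgery from everything around it.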